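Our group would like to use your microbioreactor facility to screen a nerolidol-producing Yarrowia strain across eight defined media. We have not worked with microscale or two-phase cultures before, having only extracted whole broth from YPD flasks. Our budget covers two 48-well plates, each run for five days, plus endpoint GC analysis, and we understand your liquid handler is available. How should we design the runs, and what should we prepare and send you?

We'd use the first plate to screen all eight media and the second to confirm and refine the best two or three.

For plate one, randomise five wells per medium, leaving four for your YPD reference, two for the parental strain and two for cell-free nerolidol recovery checks. Typical starting conditions are 800 µL at OD600 0.1, 28 to 30 °C and 1,000 to 1,200 rpm, with humidity control and 10 to 20% dodecane. We'd need to confirm plate and sensor compatibility first. If the overlay is unsuitable, whole-well extraction works, with some risk of evaporative loss.

Please send:

1. Fresh plates and glycerol stocks of both strains, with biosafety paperwork and any auxotrophies.
2. About 50 mL of each sterile medium, with recipes. Match carbon at around 20 g/L and buffer well, for example with 100 mM MES at pH 6, because Yarrowia acidifies strongly.
3. A nerolidol standard of the appropriate isomer, your GC method and typical titres.

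Beforehand, compare overlay capture with your usual extraction in flasks, including the pellet, to link the results to your existing data. Check growth in one defined medium too, remembering that Yarrowia needs thiamine.

We'd wash the inoculum to remove YPD and dispense it with the liquid handler. Leave time between runs so that the GC results can guide plate two.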